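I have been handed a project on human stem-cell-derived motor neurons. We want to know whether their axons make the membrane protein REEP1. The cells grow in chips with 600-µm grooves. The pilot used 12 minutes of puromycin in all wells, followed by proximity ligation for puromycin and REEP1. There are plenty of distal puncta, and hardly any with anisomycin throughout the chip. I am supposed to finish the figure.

A quick figure would credit axons with protein that may have come from cell bodies. Covering 600 µm in 720 seconds takes about 0.8 µm/s, which fast transport can manage. Anisomycin everywhere silences both sources, so it doesn't help me choose.

I need new chips with puromycin on the axons alone. I'll keep that side's volume lower, fix straight after the pulse and confirm that the cell bodies are essentially blank. That gives density A. Sister chips get the reverse arrangement, with the same pulse. Their cell bodies should light up, and their axons give me the crossover, S. Axons pretreated with anisomycin before axonal puromycin give background, B.

I'll count puncta per tubulin-positive area at matched distances across independent differentiations. A above B with blank cell bodies supports local synthesis, and A above S strengthens it. I'll report (S − B)/(A − B), without subtracting S from A. A day of axonal REEP1 siRNA should reduce the puncta if they are specific.

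For now, the pilot shows new REEP1 in axons, origin unknown.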